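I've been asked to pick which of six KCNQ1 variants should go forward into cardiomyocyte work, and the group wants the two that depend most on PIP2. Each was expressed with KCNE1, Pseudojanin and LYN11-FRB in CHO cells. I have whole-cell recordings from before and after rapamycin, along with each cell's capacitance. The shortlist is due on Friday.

Most people would rank the after/before ratios. But Pseudojanin is active before recruitment, so my most sensitive variant could already be nearly silent and rank last. I need rapamycin-free recordings of each variant with phosphatase-dead Pseudojanin plus anchor. Keeping fluorescent cells with tiny currents, I'll divide current by capacitance and calculate basal inhibition = 1 − (mean active density / mean dead density). Where baselines match, I can use ratios. Elsewhere, the loss must inform my shortlist, since ratios describe only surviving current. Labs differ on this effect, so I'll check all six.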